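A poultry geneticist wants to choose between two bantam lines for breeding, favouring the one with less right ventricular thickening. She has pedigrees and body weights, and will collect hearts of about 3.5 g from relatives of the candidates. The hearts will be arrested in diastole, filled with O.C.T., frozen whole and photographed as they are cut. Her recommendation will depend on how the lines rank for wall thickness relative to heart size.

**1. How much medium should she inject to obtain a trustworthy ranking, and why?**

She should put half a predicted stroke volume into each ventricle. Stroke volume in millilitres is 0.175 × M^1.05, where M is the individual heart's mass in grams. At 3.5 g this is about 0.65 mL, so she injects about 0.33 mL and draws back any surplus.

An end-diastolic fill sounds more realistic but is about three times as large. Even the 0.65 mL can tear the right wall as it freezes, most likely because watery medium expands inside stiffening muscle. If thinner walls tore more readily, the surviving hearts would make their line appear thicker, and she could choose the wrong birds.

**2. What should she confirm before processing the valuable hearts?**

She should confirm that the fill suits her birds and freezing method, since neither the ideal fraction nor the cause of tearing is settled. Inspection after injection cannot reveal damage that happens later, so she must freeze and cut a few spares. Splits in the right free wall with escaped medium call for a smaller fraction. Collapsed chambers call for a search for leaks before more is added. The final fraction must be identical for both lines.

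**3. How does she get from filled hearts to a breeding recommendation?**

She aligns each heart on its long axis before freezing, as slanted cuts inflate thickness. She cuts across it in 500 micrometre steps, photographing it on the holder with a scale, and rejects torn specimens. Moving toward the apex, she takes the last two consecutive sections containing the muscular right atrioventricular valve. In each, she averages ten readings spread along each free wall and divides by 2 × √(A/π), where A is the section's total area. She then compares the lines' right wall ratios and their uncertainty. These values support a ranking but need not match dimensions in living birds.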